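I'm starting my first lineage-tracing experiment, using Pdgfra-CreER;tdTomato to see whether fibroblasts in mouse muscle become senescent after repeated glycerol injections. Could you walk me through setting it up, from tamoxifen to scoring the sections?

Label first, let the tamoxifen clear, then injure and ask what fraction of Tomato cells carry several senescence markers. I'd pilot this in three mice, then use roughly six to eight per group, under your approved animal protocol.

1. Use mice aged 8 to 12 weeks, with one copy of CreER and balanced sexes. Include a few oil-only animals to measure leak and a Cre-negative one for autofluorescence.

2. Give tamoxifen at 75 to 100 mg/kg intraperitoneally for five days, from 20 mg/ml in corn oil. Wait two to three weeks so that residual drug doesn't label cells during injury.

3. Under anaesthesia with analgesia, inject 25 to 50 µl of sterile 50% glycerol along the tibialis anterior, with saline in the opposite leg. Three rounds, two weeks apart, is a reasonable start. Include a single-injury group timed to the final round.

4. Harvest at about 7 and 28 days after the last injection. The later point matters most, because these cells can show transient senescence features during normal repair.

5. Fix in 4% PFA for two to four hours at 4°C, leave in 30% sucrose overnight, and freeze in OCT. Don't freeze it unfixed, because Tomato leaches out. Cut 10 µm cross-sections at three levels.

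6. Stain for p21 in far red and Ki67 in green, with DAPI. On adjacent sections, assess lamin B1 loss or γH2AX foci, and PDGFRα to check labelling efficiency. Use RNAscope for Cdkn2a, as mouse p16 antibodies are often unreliable. SA-β-gal is only supporting evidence, because macrophages stain too.

7. Image at fixed settings and score blind in QuPath, counting at least 300 Tomato cells per muscle. Report the percentage that are p21-positive and Ki67-negative, plus their number per square millimetre, with the mouse as your replicate.

Use central myonuclei to confirm that you're sampling injured tissue. Glycerol also turns some labelled cells into adipocytes, so add a perilipin stain and count those separately.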